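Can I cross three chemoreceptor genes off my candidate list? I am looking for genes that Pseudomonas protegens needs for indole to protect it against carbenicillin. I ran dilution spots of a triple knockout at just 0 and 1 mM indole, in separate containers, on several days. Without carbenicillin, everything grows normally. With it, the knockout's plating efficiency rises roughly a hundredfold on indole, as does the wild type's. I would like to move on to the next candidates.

Yes, cross them off. The deciding detail is that indole still raises the knockout's plating efficiency. One concentration can mislead when it shows no benefit, since a mutant might respond only to more or less indole than its parent. You would then vary both indole and antibiotic before declaring a gene necessary. Here, cells lacking all three receptors respond at the first concentration you tried, which settles your question. Record that none is strictly required in this assay, keep the normalised counts as support, and start on your next candidates.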